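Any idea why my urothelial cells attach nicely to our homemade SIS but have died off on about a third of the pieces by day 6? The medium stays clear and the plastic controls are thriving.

My best bet is residual detergent or peracetic acid in some pieces. Cells can attach and then die as it leaches out, and thick or folded pieces wash less thoroughly. Try five or six PBS changes over 48 to 72 hours with agitation and plenty of room, then soak overnight in serum-containing medium and discard it.

Next I would suspect sidedness. Epithelial cells generally do better on the smoother, denser luminal face, and pieces flip easily, so cut an asymmetric notch while you still know which side is which. Where you cut may matter too. Pig jejunal SIS has smooth and wrinkled regions side by side, and endothelial cells can survive poorly on the wrinkled one, though urothelial cells may differ. The other candidate is floating or curling, which can leave cells barely covered. A sterile steel ring or clamping insert fixes that. Infection is unlikely with clear medium.

To tell these apart, halve about ten pieces, five from each region. Soak one half of each in a small volume of medium for 48 to 72 hours at 37 °C, then put each extract on cells on plastic, alongside medium incubated alone. Seed the other halves, held down and luminal side up, and follow them for a week. Toxic extracts matching failed halves indicate residue, whereas survival throughout points to orientation or floating. If mainly wrinkled pieces fail, use the smooth region. Check also whether failures share a pig or batch.

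If extracts are harmless and cells still die, seed more densely, around 500,000 per cm², feed daily and try a collagen IV coating.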